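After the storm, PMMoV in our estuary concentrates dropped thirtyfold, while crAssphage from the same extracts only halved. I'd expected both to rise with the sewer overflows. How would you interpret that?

My best bet is that the PMMoV drop is mostly reverse transcription inhibition. Storm runoff carries humic material that concentrates with viruses, and PMMoV needs an RT step that crAssphage, a DNA target, doesn't. Both markers come from sewage, so dilution alone shouldn't separate them fifteenfold.

The quickest test is to rerun pre-storm and post-storm extracts neat and at 1:5 and 1:10. Without inhibition, tenfold dilution adds about 3.3 cycles. A much smaller shift, or an earlier Ct, indicates inhibition. Also spike a control RNA into the extracts and clean water, since a DNA control can miss the problem. If inhibited, use dilutions whose corrected concentrations agree, or try an inhibitor removal column and a more tolerant RT mix. For one-step reactions, you can also add T4 gene 32 protein at 25 ng/µL with non-acetylated BSA at 400 ng/µL, standards included. It binds single-stranded nucleic acids and probably assists the RT step, where BSA alone may do little. The benefit varies between labs, so compare spiked storm extracts with and without it.

If the extracts are uninhibited, suspect poorer PMMoV recovery or RNA degradation, since changes in salinity and sediment can affect the two viruses differently. Check your process control recovery, or reprocess retained sample with an RNA virus spike, including any solids you normally discard.

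The halving of crAssphage could be real, because runoff can dilute sewage faster than overflows add it, or you may have missed the plume, although it could be mildly inhibited too. Compare salinity, tide and overflow timing, plus enterococci if you have them. Until this is resolved, don't normalize pathogen results to these PMMoV values or treat storm RNA non-detects as negatives.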